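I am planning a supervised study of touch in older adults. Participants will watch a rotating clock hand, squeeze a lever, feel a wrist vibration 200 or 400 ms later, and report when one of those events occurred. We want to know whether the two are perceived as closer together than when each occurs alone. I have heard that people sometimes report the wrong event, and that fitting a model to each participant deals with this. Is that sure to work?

Most people would first subtract baseline means, but that cannot distinguish perceptual binding from wrong-event reports. At 400 ms, a 5% error rate mimics about 20 ms of binding per event.

Individual fitting is workable, though neither guaranteed nor shown to beat alternatives. The problem is known in adults timing keypresses and tones online, which gives you reason to check your supervised vibration task.

Start by plotting each participant's untrimmed reports. Compare the count near the other event with the count equally far away on the opposite side. A cluster that follows the other event suggests false reports, whereas strays on both sides need a lapse term.

Next, build normal densities for both events from that person's baseline biases and variances, placed at the true event times. Fit p in (1 − p) × requested-event density + p × other-event density. Compare this by AIC with no-shift and causal-inference binding models.

Before recruiting, simulate your design with 2–4% errors to see whether you recover the rates and models. Then commit to presenting results both with and without anyone best fitted by false reports.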